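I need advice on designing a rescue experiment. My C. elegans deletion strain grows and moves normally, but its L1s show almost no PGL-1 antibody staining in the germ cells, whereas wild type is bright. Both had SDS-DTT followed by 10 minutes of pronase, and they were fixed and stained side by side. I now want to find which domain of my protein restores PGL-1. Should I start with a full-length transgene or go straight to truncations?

Building transgenes now could mean rescuing a phenotype that exists only because antibody never entered. Outwardly normal strains may need 7 minutes of pronase or 15–30, so your mutant may have stayed sealed.

Restain first. Check 1–2 µL from each tube every few minutes, and quench each with serum-containing L-15 when its fragments and dust-like single cells start increasing. Trust that sign over these informal timings. Blank larvae still intact at 30 minutes tell you nothing. Start cloning only if PGL-1 remains absent while a control antibody stains neighboring somatic nuclei, and monitor each rescue line likewise.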